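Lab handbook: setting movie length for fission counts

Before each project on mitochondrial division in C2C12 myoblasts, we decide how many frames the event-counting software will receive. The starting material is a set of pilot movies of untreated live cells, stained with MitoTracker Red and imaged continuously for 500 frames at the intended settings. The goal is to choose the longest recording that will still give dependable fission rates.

Most people would first plot cell brightness and stop when it drops by a fifth. That can allow far too many frames, because dye released from light-stressed mitochondria remains fluorescent in the endoplasmic reticulum (ER). The cell stays bright while the software misreads fading mitochondria and stained ER tubules.

1. Automatically rethreshold a lightly smoothed copy at each frame, so the selection follows moving, dimming mitochondria. Inspect it, because included ER inflates the reading.
2. Measure the original pixels, with comparable scaling between frames, to obtain the mitochondrial mean M and cell-free mean B. Find when M − B falls to 80% of its initial value, since this tracks the signal used for counting.
3. Compare the normalized whole-cell trace and follow (O − B)/(M − B), where O is the cytoplasmic mean beyond a slightly enlarged selection. A widening gap or climbing ratio warns of escaped dye.
4. Note when mitochondrial width at half maximum increases by a quarter, because swelling signals damage that can itself alter fission.
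5. End recordings before the earliest warning or segmentation failure. These cutoffs are not validated for fission counting, so vary the threshold modestly and check that early and late event rates agree.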